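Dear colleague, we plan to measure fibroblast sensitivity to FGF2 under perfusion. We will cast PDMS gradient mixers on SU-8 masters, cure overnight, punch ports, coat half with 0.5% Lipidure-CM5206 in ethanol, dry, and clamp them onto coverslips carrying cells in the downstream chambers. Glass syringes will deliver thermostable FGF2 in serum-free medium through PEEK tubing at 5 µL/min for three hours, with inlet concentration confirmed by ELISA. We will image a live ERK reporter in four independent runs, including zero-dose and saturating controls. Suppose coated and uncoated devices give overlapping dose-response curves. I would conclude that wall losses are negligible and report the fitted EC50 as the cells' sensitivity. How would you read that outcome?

Several things could separate the nominal dose from what your cells receive. Thermal decay is unlikely over three hours with thermostable FGF2, and the inlet ELISA covers losses in the syringes and tubing. Residual ethanol should be minor after thorough drying, and gross harm to the cells would show in your controls. That leaves the mixer and chambers, where your evidence rests on the coating comparison.

That comparison is informative only if the coating actually reduces adsorption. Lipidure is a physically deposited film that works well on rigid, stable surfaces such as polystyrene. PDMS has mobile chains and uncured oligomers that migrate to its surface, and it takes up some ethanol. A film dried onto untreated PDMS may therefore be patchy, become masked, or detach under flow. Overlapping curves could mean that neither device loses FGF2, or that both lose similar amounts. The coverslip is also uncoated in both, so any loss to exposed glass cancels out of the comparison.

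The possible loss is large enough to matter. You deliver 0.9 mL in three hours, which at an illustrative 1 ng/mL contains only 0.9 ng of FGF2. As a rough estimate, a square centimetre of hydrophobic wall can hold 100 ng of protein, so you cannot count on perfusion saturating it. FGF2 is sticky, and serum-free medium offers little competition unless it contains a carrier protein. The saturating control could still respond fully while low doses are depleted, shifting both curves toward a higher apparent EC50.

I would read the overlap as showing only that this coating procedure made no detectable difference. I am confident that it cannot establish negligible losses, though unsure how large they really are. I would add one check: feed the same concentration, near the EC50, into all inlets of cell-free coated and uncoated devices, and compare outlet with inlet by ELISA during the period when you score ERK. Nearly complete recovery would support your reading. Otherwise, report the EC50 as an apparent value that probably understates the cells' sensitivity.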